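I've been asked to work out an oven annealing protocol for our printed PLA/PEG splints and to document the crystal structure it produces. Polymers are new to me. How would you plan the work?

I'd start around 90 °C for 30 minutes and optimize on printed coupons of splint thickness. First run DSC at 10 °C/min to locate cold crystallization, since PEG lowers it.

Then compare 80, 95 and 110 °C for 10, 30 and 60 minutes, in triplicate, timing from a thermocouple in a spare coupon. Choose the mildest treatment that removes the first-heat cold crystallization peak with acceptable shrinkage and bending toughness.

Calculate crystallinity as melting minus crystallization enthalpies, divided by 93 J/g times the PLA weight fraction. State that reference value, since it varies with crystal form and temperature.

Use X-ray diffraction against an unannealed control for crystal form. Neat PLA forms disordered alpha-prime below 100 °C and alpha above 120 °C, but PEG may give alpha below 100 °C, so check your blend. A small exotherm just before melting won't settle it, because it can come from alpha-prime formed during the DSC scan.

Finally, anneal real splints on a supporting form to limit warping, and recheck fit and brittleness weeks later, because PEG can migrate.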